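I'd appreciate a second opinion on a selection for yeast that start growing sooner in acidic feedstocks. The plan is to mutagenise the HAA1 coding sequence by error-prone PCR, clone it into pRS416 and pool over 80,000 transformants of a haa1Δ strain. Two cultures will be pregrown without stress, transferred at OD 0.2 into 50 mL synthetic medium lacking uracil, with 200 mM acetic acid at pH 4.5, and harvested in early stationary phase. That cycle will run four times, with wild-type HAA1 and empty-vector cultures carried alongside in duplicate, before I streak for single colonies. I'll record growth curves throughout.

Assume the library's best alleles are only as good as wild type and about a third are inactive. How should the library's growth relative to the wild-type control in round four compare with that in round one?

Start with what the inoculum contains. At this pH, roughly 130 mM of your acetic acid is undissociated, so cells lacking functional Haa1 should contribute little to outgrowth. In round one, the library effectively starts with two-thirds as many competent cells as the wild-type control. That costs about 0.6 of a doubling time, or roughly two to four hours if stressed cells double every four to six hours. Partly active alleles would add some delay. Because the inactive clones fall far behind, most should disappear within the first round or two.

Could spontaneous chromosomal mutations push the library ahead anyway? They can be selected under this stress, but your wild-type cultures undergo the same cycles at similar population sizes and have much the same opportunity. Four rounds amount to only a few tens of generations, so a rare mutant would need a large advantage to take over. A strong lag mutant could do that in an individual flask, but there is little reason for it to favour the library consistently. Physiological adaptation is likewise shared, and unstressed pregrowth should largely reset it.

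I would expect the library to lag modestly behind wild type in round one and to match it approximately by round four, with no reproducible advantage. The empty-vector cultures should remain much slower or fail to grow. The library's improvement would simply reflect removal of defective alleles, so catching up is not evidence of a better HAA1. If a library culture does overtake the control, rescue its plasmids and retest them in fresh haa1Δ cells.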